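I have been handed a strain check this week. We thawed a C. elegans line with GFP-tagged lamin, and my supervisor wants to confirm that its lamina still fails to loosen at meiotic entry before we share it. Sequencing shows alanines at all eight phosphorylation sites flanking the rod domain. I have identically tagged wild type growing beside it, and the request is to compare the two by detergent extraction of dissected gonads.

All eight sites are gone, which settles my choice of assay. Extraction can mislead with partial mutants, where leftover phosphorylation may let lamin wash out although its movement into the nuclear interior is impaired. For those I would need rim-to-interior ratios from unextracted gonads. This line keeps none of those sites and should plainly resist detergent, so extraction will do. I will use 0.5% Triton X-100 in PBS for five minutes, fix in 2% formaldehyde for ten, wash and image within a day. Then I will compare the strains' meiotic rim intensities as percentages of each gonad's mitotic value.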